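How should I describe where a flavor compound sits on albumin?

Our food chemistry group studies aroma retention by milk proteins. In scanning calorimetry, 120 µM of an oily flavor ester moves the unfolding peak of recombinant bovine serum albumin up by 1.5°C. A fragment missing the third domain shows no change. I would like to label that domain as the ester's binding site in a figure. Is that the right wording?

What stands out is that a large dose of an oily molecule buys you only 1.5°C. Weak contact with hydrophobic surfaces can do that, and a detergent can mimic both the rise and its loss in a fragment. Albumin does have real pockets, but these scans do not show that your ester fills one.

Scan the whole protein and the fragment with 120 µM CHAPS, alongside ester, solvent blank, and a known ligand under matched conditions. Use replicates and subtract the blank's peak temperature. If CHAPS and ester behave alike, the scans cannot justify your label, although the two need not share a mechanism. Published detergent effects are inconsistent and include decreases as well as increases, so check the sign and size on your own material.

Whatever that shows, obtain a separate binding curve by surface plasmon resonance, with the known ligand as a positive control, and check stoichiometry by titration calorimetry after subtracting dilution heats. Keep the label only if binding levels off at a plausible number of esters per protein and the fragment comparison agrees.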